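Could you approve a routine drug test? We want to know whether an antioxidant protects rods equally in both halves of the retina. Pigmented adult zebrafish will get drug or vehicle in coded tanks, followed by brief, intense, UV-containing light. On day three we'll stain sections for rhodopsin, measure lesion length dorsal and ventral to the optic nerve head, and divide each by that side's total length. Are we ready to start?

One part of the analysis assumes that a handy anatomical feature bisects the tissue. Wherever such a feature is off centre, one supposed half contains a slice of the other, and any treatment effect in that slice is attributed to the wrong place. Dividing by length adjusts the denominator while leaving the slice misfiled.

Your divider sits in ventral retina, and the narrow band of rod damage lies largely just dorsal to it, short of the true middle. Vehicle fish will seem to have mainly dorsal lesions. If the drug shrinks the band, you could announce dorsal protection when much of the rescued tissue is ventral. Your "ventral" sample, meanwhile, would have had little damage to prevent.

Keep the dosing and coding, but split each retina at the midpoint of its arc, because splitting at the nerve can reverse the rod result. Trace from margin to margin and halve the distance. Define the lesion as at least a 50% reduction in rhodopsin against matching positions in unlesioned retina, which means adding unexposed fish. Measure how much of it falls on each side of the midpoint, as a percentage of the half-arc. Keep each fish's two values paired when you compare drug with vehicle.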